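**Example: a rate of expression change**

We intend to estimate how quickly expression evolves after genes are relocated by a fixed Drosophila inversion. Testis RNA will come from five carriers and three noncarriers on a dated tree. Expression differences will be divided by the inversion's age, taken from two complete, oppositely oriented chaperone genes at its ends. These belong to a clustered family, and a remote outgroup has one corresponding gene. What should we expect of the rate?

The denominator comes from something that may predate the process being studied. Whenever time before a process began is counted as part of it, the process appears slower.

Complete genes from a cluster may well have duplicated before being relocated, so the rate is liable to be too low. If they are twice the inversion's age, it will be halved, although no general correction factor is known.

Inversions break between existing tandem genes too often for parsimony to exclude it. The outcome resembles duplication by staggered breaks, even against a single-copy outgroup.

Calculate the rate twice, using the age of the five carriers' common ancestor and the age of their split from the nearest noncarrier, and report the range. Regard the chaperone date as roughly the oldest possible age, unless it fits that bracket and the breakpoint sequences point to staggered breaks.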